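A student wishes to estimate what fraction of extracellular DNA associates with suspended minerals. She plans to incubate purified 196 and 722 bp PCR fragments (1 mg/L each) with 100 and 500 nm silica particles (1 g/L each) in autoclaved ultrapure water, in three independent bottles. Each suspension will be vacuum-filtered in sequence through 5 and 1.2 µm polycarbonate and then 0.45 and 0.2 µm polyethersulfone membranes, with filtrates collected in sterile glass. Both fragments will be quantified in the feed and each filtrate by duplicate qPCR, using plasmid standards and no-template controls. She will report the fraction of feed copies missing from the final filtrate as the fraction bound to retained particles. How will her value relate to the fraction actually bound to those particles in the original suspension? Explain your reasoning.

I picture a DNA fragment in the bottle first. It is strongly negative, the silica is negative too, and ultrapure water offers almost no salt to screen the repulsion or divalent cations to bridge them. It probably spends the incubation mostly free, so the true bound fraction should be small, and even modest losses elsewhere could exceed it.

Then the vacuum starts. The fragments are roughly 65 and 245 nm long and fairly stiff, with repulsion increasing their effective size. They should pass the large polycarbonate pores easily. Next come two thick, tortuous polyethersulfone membranes with extensive internal surface, where free DNA can be adsorbed or held back. At only 1 mg/L, losing a microgram removes a tenth of the DNA in 10 mL, although it matters less in larger volumes.

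Meanwhile, the 500 nm silica builds a cake on those membranes, and any trapped 100 nm particles tighten it. A fragment arriving later meets gaps of roughly tens of nanometres, lined with like charge whose repulsion reaches a similar distance in this water. It can be excluded or trapped without ever having bound a particle in suspension. I would expect this to be substantial, especially for the 722 bp fragment, and qPCR records it simply as missing copies.

Could anything offset this? DNA on 100 nm particles that pass through would escape the count, but her quantity concerns retained particles, and little should be bound anyway.

I therefore expect her value to overestimate the bound fraction, possibly by a large factor and more for the longer fragment. She should filter particle-free DNA to measure membrane losses, and pass fresh DNA through a preformed silica cake to test trapping, which the first control misses. A better estimate would come from pelleting the silica and measuring supernatant DNA against identically centrifuged particle-free controls.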